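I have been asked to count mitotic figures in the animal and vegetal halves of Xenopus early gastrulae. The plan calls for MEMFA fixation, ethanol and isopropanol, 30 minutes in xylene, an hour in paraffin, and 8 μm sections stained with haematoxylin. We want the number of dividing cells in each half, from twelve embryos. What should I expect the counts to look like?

The timings seem to have been chosen for the specimen's size, yet one half of it is much more densely packed than the other. When one liquid has to replace another, a compact interior may lag well behind the surface. Whatever stays there can shut out the embedding medium, leaving that region unsupported under the knife.

Here the compact material is vegetal yolk, which probably still holds alcohol after half an hour, though that explanation is untested. If it crumbles, I will lose mitotic figures mainly from the vegetal half. I should therefore expect an undercount there, which could exaggerate the real difference between the halves.

My instinct would be to cut the xylene further, since it makes tissue brittle, but yolk is a reason to give more. One laboratory reports that these stages section better after overnight clearing. I will use 24 hours in 70% ethanol, an hour each in absolute ethanol and isopropanol, and then 12–16 hours in pure xylene. Wax stays at one hour, at 65°C. Before starting the twelve, I will cut spare siblings and check that their vegetal yolk stays in place.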